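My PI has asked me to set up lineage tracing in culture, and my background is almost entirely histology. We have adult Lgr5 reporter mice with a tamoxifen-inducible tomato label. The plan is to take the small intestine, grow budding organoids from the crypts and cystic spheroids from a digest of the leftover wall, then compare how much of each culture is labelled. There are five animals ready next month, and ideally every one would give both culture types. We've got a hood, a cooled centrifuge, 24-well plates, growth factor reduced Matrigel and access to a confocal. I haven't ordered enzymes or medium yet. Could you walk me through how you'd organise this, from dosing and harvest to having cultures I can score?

I'd label in vivo and grow both cultures from each mouse. Spheroid derivation depends on how you seed the digest, so practise on spare animals first to check your yield.

1. Order EDTA, collagenase, dispase, Y-27632, Advanced DMEM/F12, GlutaMAX, HEPES, antibiotics, B27, N-acetylcysteine, EGF, Noggin and R-spondin 1.
2. Give tamoxifen at about 75 mg/kg daily for three days, under your approved protocol. Harvest a week later, or after three to four weeks to test long-term descent. Include an oil-only control, ideally a sixth mouse.
3. Flush and chill the gut immediately. Fix a piece to measure starting labelling, since Lgr5 reporters are often mosaic.
4. Rock pieces in 5 mM EDTA for 30 minutes on ice, shake, filter at 70 µm and plate 200 to 300 crypts per dome.
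5. Digest the remainder in collagenase/dispase, starting at 1 mg/mL for 30 minutes at 37°C. Wash, then seed in 250 µL of medium onto 150 to 200 µL of set Matrigel. After an hour at 37°C, remove the liquid and cover with 100 to 150 µL of gel. Attaching first should give spheroids from most or all mice, whereas mixing straight into domes often fails.
6. Feed both with EGF (50 ng/mL), Noggin (100 ng/mL) and R-spondin (500 ng/mL), adding 10 µM Y-27632 initially. Withdraw these from the spheroids after 48 hours, or they darken and shrink.
7. Around day seven, score about 100 structures per culture as positive, mixed or negative, treating each mouse as one replicate. Spheroids may be unlabelled, as they appear to arise independently of Lgr5 cells.

Young organoids also look cystic, so confirm that spheroids stay spherical after passage into domes without fibroblasts or growth factors. Freeze spare digest in case one fails.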